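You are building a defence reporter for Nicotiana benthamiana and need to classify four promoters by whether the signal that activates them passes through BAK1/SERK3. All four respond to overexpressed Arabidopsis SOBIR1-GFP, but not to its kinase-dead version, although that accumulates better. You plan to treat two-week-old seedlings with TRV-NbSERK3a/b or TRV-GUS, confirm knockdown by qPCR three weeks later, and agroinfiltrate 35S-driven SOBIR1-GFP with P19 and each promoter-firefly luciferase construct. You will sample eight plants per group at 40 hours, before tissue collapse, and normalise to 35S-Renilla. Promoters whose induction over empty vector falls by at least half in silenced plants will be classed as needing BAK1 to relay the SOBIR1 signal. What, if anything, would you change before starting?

All four promoters respond to active SOBIR1 but not to the more abundant kinase-dead protein, so mere protein overload is an unlikely trigger. The harder issue is what a halving of induction would mean in silenced plants.

Firefly output reflects how much SOBIR1 is present as well as how effectively it signals. Renilla should correct broadly for transformation and general expression, which helps if silencing changes leaf growth or susceptibility to Agrobacterium. But it is a soluble enzyme, and tells me nothing about the folding or turnover of a membrane kinase. If losing SERK3 lowers SOBIR1-GFP abundance, all four promoters could pass the cutoff with the relay intact. The qPCR would not reveal that.

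The better accumulation of the kinase-dead version suggests that abundance is tied to activity, so I can't assume it stays constant when a partner is removed. Weaker signalling might raise SOBIR1 levels and mask dependence, while loss of a stabilising partner might lower them and imitate it. The mutant cannot tell me which will happen to the active protein.

Other worries seem smaller. TRV-GUS controls for viral infection, and empty vector accounts for the background response to bacteria. P19 is unlikely to undo three weeks of silencing enough to restore SERK3 within 40 hours. Sampling before collapse limits distortion of Renilla by dying cells, and eight plants should reasonably resolve a twofold effect. Residual SERK3 would make retained induction less conclusive, but that is an ordinary limit of knockdowns.

I would keep the design and add one measurement, a quantitative anti-GFP immunoblot of full-length SOBIR1-GFP from the same infiltrated patches at 40 hours, normalised to total protein. I would class a promoter as needing BAK1 for relay only if its induction halves while SOBIR1-GFP remains at least comparable to the TRV-GUS level, and call it unresolved if the protein falls too. I don't know that abundance will shift, but I am confident that the luciferase ratio alone cannot separate these explanations.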